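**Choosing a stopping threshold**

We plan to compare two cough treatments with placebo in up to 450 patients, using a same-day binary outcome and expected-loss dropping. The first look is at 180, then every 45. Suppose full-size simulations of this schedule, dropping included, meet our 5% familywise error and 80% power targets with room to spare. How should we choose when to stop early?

**Best answer**

Letting results halt an arm's sampling can preserve a chance extreme. That is probably why expected-loss dropping can inflate false positives at a fixed total, and why the first stage must be large enough before stopping is tuned.

The trap requires a first stage too small for the dropping rule. Your simulations include that rule and meet both targets, so 180 is enough.

Proceed normally. Replay the null and alternative trials over a grid of C/Q, the stage cost divided by the loss from a wrong decision, stopping when expected gain is at most that value. Take the largest meeting both targets, and validate on fresh simulations.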